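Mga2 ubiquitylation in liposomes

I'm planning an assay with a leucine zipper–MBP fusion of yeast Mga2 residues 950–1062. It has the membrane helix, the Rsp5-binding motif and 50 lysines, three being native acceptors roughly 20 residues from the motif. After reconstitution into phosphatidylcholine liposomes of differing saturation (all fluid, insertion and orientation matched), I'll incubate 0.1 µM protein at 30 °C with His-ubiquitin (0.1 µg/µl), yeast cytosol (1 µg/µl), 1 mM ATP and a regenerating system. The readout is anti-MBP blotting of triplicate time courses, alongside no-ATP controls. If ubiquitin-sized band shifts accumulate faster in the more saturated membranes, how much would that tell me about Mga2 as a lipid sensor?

Let's start with what the blot sees, which is added mass anywhere on the fusion. ATP-dependent steps of about 8.5 kDa are very probably ubiquitin, but they don't identify the lysine or ligase.

Could we be watching indiscriminate modification of the other 47 lysines? Their number overstates the risk. Ligases need recruiting, folded MBP is a poor quality-control substrate, and our construct offers Rsp5 its docking motif with native acceptors nearby. If Mga2 sensed nothing, we would expect similar ladders in every liposome preparation, since the tag, cytosol and exposed substrate are the same. Background would tend to dilute a difference. To create one, it would have to be both substantial and sensitive to saturation.

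Could the enzymes feel the lipids themselves? Rsp5 has a membrane-binding C2 domain, but that favours anionic lipids, and we have fluid phosphatidylcholine throughout. Soluble deubiquitylases have similarly little opportunity to read acyl chains. The component buried among those chains is Mga2's helix, making it much the likeliest sensor.

So we would have good evidence that this dimerized Mga2 fragment is sufficient, given cytosol, to convert greater lipid saturation into faster ubiquitylation, the direction expected for a regulator of the desaturase gene OLE1. To secure the attribution, we would expect a motif deletion and a triple lysine-to-arginine mutant to weaken the ladder, and a sensory helix mutation at W1042 to blunt the lipid dependence. We wouldn't yet know which bilayer property is sensed, or whether proteasomal processing follows.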